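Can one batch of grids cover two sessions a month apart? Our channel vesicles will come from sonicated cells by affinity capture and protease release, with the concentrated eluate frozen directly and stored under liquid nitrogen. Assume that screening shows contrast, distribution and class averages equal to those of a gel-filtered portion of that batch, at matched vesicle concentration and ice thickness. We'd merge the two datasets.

**Best answer:** Most people would worry about ageing, but vitrified grids keep for months under liquid nitrogen.

I'd look instead at staking both sessions on material purified only by capture. Small species carried along with a target probably fog its image if enough are present. With cell-derived vesicles, the signal can be too poor for analysis, which is why one normally freezes the void peak from a sizing column.

Your screening condition answers that concern. Whatever remains in this eluate isn't measurably harming the images, and equal performance in your own matched micrographs is precisely the ground for omitting the column. So use the directly frozen grids for both sessions. Keep magnification and dose the same, give each session its own optics group, and merge the particles as planned.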